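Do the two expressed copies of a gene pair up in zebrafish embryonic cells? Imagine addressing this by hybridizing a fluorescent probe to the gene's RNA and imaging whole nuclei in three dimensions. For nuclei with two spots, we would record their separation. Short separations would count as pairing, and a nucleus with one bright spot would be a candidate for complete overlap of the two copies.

Let the alleles lie at positions g₁ and g₂. The microscope records concentrations of probe, at r₁ = g₁ + e₁ and r₂ = g₂ + e₂, where each e is an offset from the source gene. Therefore:

r₁ − r₂ = (g₁ − g₂) + (e₁ − e₂).

Spot separation reliably represents allele separation only when the offsets are small. They need not be, since single H19 spots in fetal pig muscle usually lie away from both loci, sometimes by over 2 µm. If RNA accumulates after leaving its gene, as seems likeliest for H19, a lone spot could also form between widely separated alleles.

RNA images contain no measurement of g, so add one by sequential RNA–DNA FISH in 50–100 zebrafish nuclei. For each spot centre r, calculate in three dimensions:

d = min(|r − g₁|, |r − g₂|).

Find the fraction with d within a cutoff such as 1 µm. Require it to roughly match that of a transcript known to stay at its locus, and require RNase to abolish the spots.

When both conditions hold, score pairing from |g₁ − g₂| for tagged alleles. Otherwise, report RNA spot separations and draw no conclusion about pairing.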